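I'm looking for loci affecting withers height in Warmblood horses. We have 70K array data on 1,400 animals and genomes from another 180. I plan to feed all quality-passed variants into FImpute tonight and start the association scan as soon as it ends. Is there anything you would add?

A rushed scan could lack a whole chromosome or mislead you locally. Stretches packed with sequence variants but thin in array markers can crash FImpute, and tend to impute poorly even when it finishes.

Before tonight, count both per megabase and flag that imbalance relative to each chromosome's medians, as no cutoff is proven. If a chromosome aborts, cut its most extreme flagged stretch from reference, targets and map, renumber, rerun, and report the gap as untested. Keep the others flagged, and check them by masking held-out sequenced horses, distrusting windows with genotype correlations below about 0.7.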